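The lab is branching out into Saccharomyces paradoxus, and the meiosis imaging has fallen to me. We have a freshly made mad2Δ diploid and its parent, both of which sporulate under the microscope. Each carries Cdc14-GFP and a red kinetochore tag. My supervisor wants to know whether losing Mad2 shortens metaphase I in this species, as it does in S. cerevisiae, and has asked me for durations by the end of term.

Before trusting Cdc14, I need an independent marker of anaphase. In S. cerevisiae mad2Δ meiosis, its release often precedes kinetochore splitting, making the mutant look faster than it is. That has not been established for S. paradoxus, so I will have to check.

With the current strains, I will plot release time minus splitting time cell by cell, retaining any negative values, which indicate reversed order. I will also build Rec8-GFP versions with the same red tag and untagged Cdc14. If the sharp, sustained fall in bulk Rec8 accompanies poleward movement in both genotypes, its first frame will define anaphase I. I will not wait for the signal near centromeres to vanish.

Metaphase I will run from splitting to that fall. I will report the preceding stage, from kinetochore reclustering to splitting, on its own as well as in the total. Deleting MAD2 lengthens that stage in S. cerevisiae, and a similar lag here could conceal a shorter metaphase. Before attributing any difference to checkpoint loss, I will want a mad3Δ strain for comparison.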